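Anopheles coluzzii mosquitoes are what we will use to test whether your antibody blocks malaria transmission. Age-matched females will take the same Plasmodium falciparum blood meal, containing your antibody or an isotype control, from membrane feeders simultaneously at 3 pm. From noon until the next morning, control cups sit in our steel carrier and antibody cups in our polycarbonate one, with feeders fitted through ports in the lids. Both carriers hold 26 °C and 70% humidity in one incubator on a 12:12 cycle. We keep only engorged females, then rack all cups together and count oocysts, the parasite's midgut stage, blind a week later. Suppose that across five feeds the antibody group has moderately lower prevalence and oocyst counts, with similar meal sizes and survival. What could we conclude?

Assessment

Mosquito age, parasite culture and feeding time are matched, so none of these should separate the groups. Keeping only engorged females with similar meal sizes makes unequal parasite intake unlikely, and similar survival argues against selective loss of infected insects. Blind counting and shared racking protect the later stages.

The carriers differ, however, and each always holds the same treatment. Steel conducts heat better than polycarbonate, but both hold 26 °C and 70% humidity, so temperature and drying are poor explanations. Light is another matter. Steel is opaque, whereas polycarbonate is ordinarily clear, and the lids stay on during feeding. Unless the plastic is opaque too, control mosquitoes spend the afternoon in near darkness while antibody mosquitoes receive the incubator's light and its normal dusk.

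That difference begins three hours before the meal and spans gamete formation, fertilization and much of ookinete development. Anopheles are nocturnal, and light affects their activity and daily rhythms, which extend to digestion, immunity and oxidative defenses. Those processes help determine how many parasites survive in the midgut. Equal meal sizes do not show that conditions inside the gut were equal, and racking the cups together the next morning cannot restore parasites already lost.

The size and direction of any lighting effect are uncertain, but a moderate change in oocysts is biologically plausible. Five feeds reduce random error without helping here, because each repeats the same pairing of treatment and carrier. An inactive antibody could thus appear to block transmission, or an active one could be misjudged in strength.

We could conclude only that infection was lower with the antibody in the polycarbonate carrier than with the control in the steel one. The antibody may well work, but the risk from unequal lighting is serious enough to prevent crediting it with the reduction. Divide the cups of both treatments evenly between the two carriers at every feed and compare within each carrier. A reduction that persists there would be good evidence of transmission-reducing activity.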